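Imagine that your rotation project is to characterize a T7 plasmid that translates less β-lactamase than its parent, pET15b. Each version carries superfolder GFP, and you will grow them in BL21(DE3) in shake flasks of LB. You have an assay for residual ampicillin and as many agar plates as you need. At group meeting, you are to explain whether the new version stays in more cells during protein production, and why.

Most of you would show that the ampicillin lasts longer, show that more cells keep the plasmid, and draw an arrow between the two. Both observations would be right, but the arrow would be wrong. In this system, the improvement is essentially as large in broth with no ampicillin. No half-life measurement, and no number of repeats with the drug, could tell you that.

So begin by inducing each construct both with and without ampicillin. Keep uninduced flasks alongside them. Loss depends on induction, and those flasks will hold even the parent plasmid overnight without the drug.

Next, match the dose to the marker. Use 100 µg/mL for the parent and 20 µg/mL for the weakened version, in broth and agar alike. Plates at the higher dose kill cells with the weakened marker, so you would score carriers as empty. Confirm that your doses kill the bare host and let carriers plate fully.

Then induce at two hours, and sample six hours later and the next morning. At six hours, expect roughly half the cells to have the parent plasmid and nearly all to have the new one. By morning most induced cells have lost either. If empty cells have overrun both cultures, sample earlier.

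Now divide colonies on selective agar by colonies on plain agar. Subtract the parent's fraction from the new construct's fraction, once for the drug-containing broth and once for the drug-free broth. Comparing those two gains is the heart of the experiment.

Why would a gain survive without the drug? We don't know. Making less enzyme may ease the load on carriers, or better selection in the starter may leave fewer empty cells to take over. Offer those only as possibilities.

If omitting ampicillin shrinks the gain, tell your group that selection contributes. If the gains match, as you should expect here, tell them that selection during expression is not the cause.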